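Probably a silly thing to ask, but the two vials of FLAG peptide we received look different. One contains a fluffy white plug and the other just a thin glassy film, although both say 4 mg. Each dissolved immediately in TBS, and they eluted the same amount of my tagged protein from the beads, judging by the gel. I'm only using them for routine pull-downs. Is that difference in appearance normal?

Yes, that's normal. Freeze-dried peptide can end up as a fluffy plug or a glassy film, depending on small differences in fill volume, freezing and residual moisture. A film is simply denser, so the same 4 mg can look like much less. Both vials dissolved immediately and eluted equally well, which is all the checking that routine pull-downs need, so use them interchangeably.

To get the most out of them:

1. Freeze the stocks in single-use aliquots at -20 °C. A concentration of 5 mg/mL in TBS is convenient, but more dilute is fine.
2. Keep your current elution conditions, since they work. For reference, 100 to 150 µg/mL is typical.
3. Let future vials reach room temperature before opening, to keep condensation out, and spin them briefly. Rinse the walls as you dissolve the peptide, because a thin film is easy to miss.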